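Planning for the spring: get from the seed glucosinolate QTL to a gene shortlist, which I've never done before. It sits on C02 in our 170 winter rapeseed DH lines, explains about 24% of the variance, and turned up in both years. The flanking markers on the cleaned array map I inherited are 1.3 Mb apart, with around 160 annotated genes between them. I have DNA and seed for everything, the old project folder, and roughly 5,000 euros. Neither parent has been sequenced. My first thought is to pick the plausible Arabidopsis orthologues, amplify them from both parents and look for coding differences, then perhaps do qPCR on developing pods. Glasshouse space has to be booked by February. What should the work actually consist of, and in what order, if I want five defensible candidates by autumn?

I'd resequence both parents instead, since amplicons can miss deletions and confuse homoeologues.

1. Now, remap from the raw data, checking discarded markers for neighbours failing together in one parent and the same half of the lines. That suggests a lost segment, even with clean markers inside it, which may be reading the homoeologue. Use the 1.5-LOD interval, which may well exceed 1.3 Mb.
2. Book the glasshouse and sow parents and recombinants by January, allowing eight to ten weeks' vernalisation.
3. Sequence the parents at 30× (roughly €1,000), comparing variants and coverage against several assemblies. Missing C02 coverage with doubled A02 depth suggests replacement by the A copy. Check MYB28 first: a C02 copy is deleted in many low-glucosinolate lines, so your reference may lack it.
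4. In spring, narrow the interval with about ten KASP markers and glucosinolate measurements on stored recombinant seed (€1,000).
5. Run triplicate RNA-seq on parental leaves and pod walls, which supply the seed's glucosinolates (€2,200).
6. Rank by position, copy number, variant effect, expression and function, then confirm your five by copy-specific PCR and sequencing.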